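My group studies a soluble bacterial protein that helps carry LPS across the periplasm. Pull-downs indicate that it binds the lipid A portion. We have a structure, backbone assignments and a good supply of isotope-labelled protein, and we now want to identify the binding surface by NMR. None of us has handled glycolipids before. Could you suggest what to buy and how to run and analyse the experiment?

Your most important decision is to use smooth LPS, complete with O-antigen. Rough LPS looks tidier and retains lipid A, but it disperses poorly and can give a blank result even in detergent. In fast exchange, a peak moves by Δδmax × [L]/(Kd + [L]), where [L] counts only free, accessible ligand. The O-antigen improves dispersal without having to touch your protein.

1. Obtain smooth LPS free of protein, nucleic acid and capsular polysaccharide. Measure it by mass, because its chains vary in length.
2. Put both partners in identical detergent-free buffer, such as 50 mM phosphate, pH 8, with 150 mM NaCl. Choose a temperature your protein tolerates between 25 and 45 °C.
3. Record a reference spectrum. For an oligomer, consider deuteration, TROSY and methyl labels.
4. Add LPS to 0.1 mg/mL and divide every intensity by its reference value. Repeat this check at each dose.
5. If intensities hold, work up to 0.8 mg/mL, or towards 2 mg/mL for weak shifts. Whole domains can disappear at 0.2–0.5 mg/mL, probably on slowly tumbling micelles. That identifies only a binding domain, and lowering the dose may not reveal shifts.
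6. Compute √(ΔδH² + (0.14ΔδN)²) and flag values above twice the standard deviation, a cutoff that may be just 0.02 ppm. Record vanished peaks separately.
7. Look for a continuous patch on the complete assembly, including between subunits. This gives a region rather than a pose. Expect no plateau, and do not fit a Kd to total LPS.
8. If possible, add unlabelled protein to carbon-13-labelled LPS. A new upfield acyl methyl signal with unchanged O-antigen signals supports binding through lipid A.

This advice rests on one transport system and one laboratory-purified serotype. Commercial material may behave differently, so try your batch on a single sample first.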